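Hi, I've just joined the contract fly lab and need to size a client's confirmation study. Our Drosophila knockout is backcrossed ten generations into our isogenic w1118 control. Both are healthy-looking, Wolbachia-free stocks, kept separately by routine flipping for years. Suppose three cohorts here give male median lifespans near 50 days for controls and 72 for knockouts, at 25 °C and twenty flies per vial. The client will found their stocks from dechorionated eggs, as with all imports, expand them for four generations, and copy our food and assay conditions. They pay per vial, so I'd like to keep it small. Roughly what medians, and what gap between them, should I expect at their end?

The observed gap is 22 days, or 44%, and three cohorts make sampling noise an unlikely explanation. Ten backcrosses remove most unlinked background differences, although linked variants and later drift remain possible. Those would travel with the flies, however, so they would not prevent replication. Matching food, temperature and density should also limit ordinary differences between laboratories.

Carrying the gap across assumes that everything responsible for it survives dechorionation. Stocks flipped separately for years each maintain their own gut bacteria and faecally transmitted viruses, and repeated cohorts resample those same associations. Persistent infections such as Nora virus or Drosophila C virus can shorten life without making a stock look sick, and being Wolbachia-free says nothing about them. Bleaching largely removes such passengers, while four generations of expansion allow local bacteria to establish and parental effects to fade.

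It therefore matters which stock is unusual. A male median of 72 days is attainable for clean w1118 at 25 °C on good food. Fifty days is plausible on some diets, but also fits a chronically burdened control. The knockout could simply be showing normal lifespan, either because it escaped an infection or because it tolerates one. In both cases, cleaning would raise the control median while changing the knockout little.

No infection has been demonstrated, and intrinsic longevity remains possible. Nevertheless, a true 44% extension is uncommon, whereas microbial divergence between old stocks is ordinary. For sizing, a 12-day standard deviation implies about 90 flies per genotype to detect five days between means, rising to roughly 200 after allowing for medians and vial effects.

Expect roughly 67 days for controls and 72 for knockouts, a gap near five days that could be zero. Budget ten vials of twenty males per genotype, and tell the client that the original gap risks being largely microbial. Substantial shrinkage is more likely than not, although the exact medians are uncertain.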